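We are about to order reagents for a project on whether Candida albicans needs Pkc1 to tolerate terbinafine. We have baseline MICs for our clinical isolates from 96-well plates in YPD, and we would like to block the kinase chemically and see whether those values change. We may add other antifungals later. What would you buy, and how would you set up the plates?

Buy staurosporine, plus micafungin as an activity control. A catalogue search will steer you toward cercosporamide for its selectivity, but with terbinafine it can make Pkc1 appear irrelevant, and it is said to protect hypersensitive mutants too. This has not been examined widely, and the mechanism remains unknown.

Begin with a twofold staurosporine series spanning about 5 to 1,000 ng/mL. For each isolate, use the top dose at which growth stays near 90%. Lay out terbinafine dilutions with and without it, including some that inhibit by under half. Read OD600 following 48 hours at 30°C, subtract blanks and normalize each arm to its own no-antifungal wells. A lower MIC80 supports a role for Pkc1, though you will need genetics to exclude staurosporine's other targets.

Whenever you add an antifungal, even another ergosterol inhibitor, check compatibility again. See whether the inhibitor improves growth at inhibitory drug concentrations or rescues a hypersensitive strain, and switch inhibitors if it does. A successful micafungin control cannot answer that question for you.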